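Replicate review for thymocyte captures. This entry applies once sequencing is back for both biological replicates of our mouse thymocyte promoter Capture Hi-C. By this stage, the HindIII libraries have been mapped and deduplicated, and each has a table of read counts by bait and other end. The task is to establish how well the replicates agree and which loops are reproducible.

1. Discard trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. Run ChiCMaxima per replicate (1.5 Mb range, loess span 0.05, 30 kb background bins). Try windows of 20 and 50 covered fragments, since this setting affects calling most.
3. Plot the distance from every call to its closest counterpart for that bait in the other replicate, and pick a tolerance, beginning at 20 kb. This is the crucial step, because thin sampling often moves a real peak by several fragments.
4. Keep calls supported within that distance in both libraries. An identical-fragment join would lose many shared loops.
5. Report agreement under both rules, with denominators. Expect exact agreement below 10%, which alone does not indicate failure. GOTHiC approaches 50%, but its loops are not necessarily better.
6. Overlay quantile-normalized, smoothed profiles to see whether offset calls share a peak. Findings elsewhere are mixed, so the tolerance needs checking on our material.
7. Describe the results as contact regions, because 20 kb is too broad to single out an enhancer.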